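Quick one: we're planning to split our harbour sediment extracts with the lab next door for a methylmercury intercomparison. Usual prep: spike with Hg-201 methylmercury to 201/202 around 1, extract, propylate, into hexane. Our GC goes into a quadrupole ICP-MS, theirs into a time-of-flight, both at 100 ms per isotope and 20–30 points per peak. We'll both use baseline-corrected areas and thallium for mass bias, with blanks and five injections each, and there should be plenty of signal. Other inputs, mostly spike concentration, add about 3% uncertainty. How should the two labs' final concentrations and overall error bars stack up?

Isotope dilution gets concentration from the ratio of two integrated peak areas. Time-of-flight samples both isotopes together, cancelling plasma flicker, while a quadrupole alternates between them. Could that lag hurt us? With 20–30 points, each isotope's peak is well defined, and the skew on the rising and falling sides largely cancels. Even a rough 1–2% concentration scatter per injection falls below 1% over five injections, which in quadrature only lifts 3% to about 3.1%.

Both labs should therefore report matching concentrations with essentially the same error bars, around 3%. Since split extracts share any spike error, expect agreement within roughly 1–2%.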